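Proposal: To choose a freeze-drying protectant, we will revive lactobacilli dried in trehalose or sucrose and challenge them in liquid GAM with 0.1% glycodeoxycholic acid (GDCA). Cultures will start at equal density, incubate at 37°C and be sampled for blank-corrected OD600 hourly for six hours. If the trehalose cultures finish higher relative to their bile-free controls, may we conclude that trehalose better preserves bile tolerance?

Review: That conclusion rests on the final samples, taken when the medium has had longest to change. Once a broth begins to gel, a withdrawn portion may hold more or fewer cells than its share, and no blank corrects for this. Either protectant could appear to win, and you might adopt the poorer one.

As written, I couldn't accept the conclusion without knowing the cultures stayed fluid. GAM with 0.1% GDCA can harden gradually, an unexplained and thinly documented effect. Use 0.05%, at which six-hour sampling is practicable, or substitute taurodeoxycholic acid, which is usable at 0.1% despite the shared core. First run both preparations and a cell-free tube for six hours, tilting and pipetting hourly, and reduce the dose if any thickens.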